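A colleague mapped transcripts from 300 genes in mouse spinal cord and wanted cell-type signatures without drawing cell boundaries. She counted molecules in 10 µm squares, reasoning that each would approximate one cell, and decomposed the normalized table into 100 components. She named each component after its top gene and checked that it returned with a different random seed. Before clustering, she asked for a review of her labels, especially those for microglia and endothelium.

The grid needs checking before the labels can be trusted. Squares of 10 µm mostly hold sparse cell fragments, so a component labeled as microglia may describe just one gene. Changing the seed will not expose this, because one abundant gene can form a very stable component.

She should rebuild the table at 10, 20, 30, 40, 60 and 90 µm, omitting squares with under five transcripts. At each width, she should apply sctransform to all genes, run independent component analysis with about 100 components, and keep those with kurtosis above 3.

The deciding measurement is how many genes contribute to each component. She can standardize its loadings, count genes with |z| ≥ 3, and plot against width the shares of components with one contributor and with three or fewer. The width should sit comfortably above the point where those shares shoot up, while preserving the anatomy she needs.

Around 40 µm is a likely choice. The analysis separates overlapping sources, so microglia and endothelium can still emerge there. Each label should then rest on several coherent markers and a plausible map.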